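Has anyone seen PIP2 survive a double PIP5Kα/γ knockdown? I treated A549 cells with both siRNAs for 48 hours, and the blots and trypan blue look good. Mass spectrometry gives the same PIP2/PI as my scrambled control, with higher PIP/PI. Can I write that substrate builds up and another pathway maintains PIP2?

You can't say that yet. This knockdown can lower PI in viable cells, masking PIP2 loss and inflating PIP/PI. Its generality is unknown, so compare PI, divided only by its internal standard, between identically seeded wells, alongside cell counts. Trust the ratios only if the confidence interval excludes a shift that changes your conclusion. Otherwise, normalize standard-corrected lipids to counts or protein. If that is too noisy, report PIP2 as undetermined and run a 30-minute pan-PIP5K inhibitor dose series, checking PI again.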